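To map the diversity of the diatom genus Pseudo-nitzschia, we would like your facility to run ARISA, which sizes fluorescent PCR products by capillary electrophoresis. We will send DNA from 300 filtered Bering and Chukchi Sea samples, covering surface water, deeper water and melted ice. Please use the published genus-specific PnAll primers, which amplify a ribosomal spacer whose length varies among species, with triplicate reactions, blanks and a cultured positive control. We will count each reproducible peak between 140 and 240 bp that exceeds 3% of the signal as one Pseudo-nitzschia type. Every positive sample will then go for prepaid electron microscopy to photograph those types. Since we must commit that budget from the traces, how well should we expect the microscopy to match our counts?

Counting peaks as types assumes that everything amplified between 140 and 240 bp belongs to Pseudo-nitzschia. Primers are only known to be specific against the organisms considered in their design and testing, and these samples come from a distinctive community. Fragilariopsis is a very close relative of Pseudo-nitzschia and is often abundant in sea ice and cold Bering and Chukchi water. The primer sites must be conserved enough to work across our whole genus, so such a relative may well share them and yield a spacer of similar length. Electrophoresis would give us no way to tell.

Would our safeguards catch that? Triplicates and the 3% threshold should remove most sporadic PCR artefacts, and blanks should reveal reagent contamination, so those worry us little. But a real product from another diatom would repeat in all three reactions, leave the blanks clean and easily pass the threshold. The cultured control shows only that the target amplifies. In melted ice, we could therefore have a strong positive with no Pseudo-nitzschia to photograph.

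Even within the genus, peaks and species need not correspond. Two species can share a length, and one can carry several spacer variants. These errors would blur the counts in both directions, but would not by themselves send us searching samples that lack the genus.

Microscopy also has its own detection limit. If a type makes up 3% of the cells and we examine 50 valves, we miss it about 22% of the time. Closer searching can reduce that shortfall, whereas no amount of searching will fix a misassigned peak.

We should expect a poor match in at least part of the set, with traces probably showing more types than microscopy confirms, especially in ice and ice-influenced water. We think off-target amplification is likely, though its extent is uncertain. Before committing the budget, we should sequence amplicons representing each recurring peak across all three habitats, then book microscopy only for samples with confirmed Pseudo-nitzschia peaks.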